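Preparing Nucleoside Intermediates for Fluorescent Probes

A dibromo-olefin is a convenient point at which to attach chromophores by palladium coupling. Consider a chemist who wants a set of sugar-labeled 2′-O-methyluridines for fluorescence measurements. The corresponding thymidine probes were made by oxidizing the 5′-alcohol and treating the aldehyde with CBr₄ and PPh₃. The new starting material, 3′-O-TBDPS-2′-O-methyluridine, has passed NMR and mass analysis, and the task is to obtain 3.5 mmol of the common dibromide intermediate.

The route must include benzoylation of the uracil at N3 before the aldehyde is made. Without it, 2′-O-methyluridine and its 2′-fluoro counterpart can give very little olefin under conditions that suit thymidine. A highly polar product forms instead, and longer or hotter reaction does not convert it. The 2′-substituent may favor a C3′-endo sugar in which base and aldehyde can react, although the byproduct's structure has not been established.

First, convert the free 5′-hydroxyl to its dimethoxytrityl ether so that it cannot be esterified. Treat this compound in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine for 3–4 hours at room temperature. After workup, expose it for one hour to 3% trichloroacetic acid in dichloromethane containing 3 equivalents of triethylsilane. Wash with bicarbonate and chromatograph. The alcohol is ready only if its spectra lack the imide NH and show a benzoyl carbonyl near 168–170 ppm.

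Next, heat the alcohol with 2.5 equivalents of IBX in acetonitrile for two hours in an 85 °C bath, behind a shield. Chill, filter and coevaporate with dry acetonitrile. Separately, stir 2 equivalents of CBr₄ with 4 of PPh₃ in dichloromethane for 30 minutes at 0 °C. Add the crude aldehyde dropwise and allow two hours at room temperature. Following aqueous workup, precipitate the phosphine oxide in cold ether and chromatograph in hexane and ethyl acetate.

The product is recognized by a vinyl doublet near 6.25 ppm in CDCl₃ (J ≈ 9 Hz) and a 1:2:1 isotope cluster. Its benzoyl adds 104 g/mol. A mainly polar mixture calls for checking that the protecting group survived.

Oxidation and olefination together yield about half, and the sequence from the tritylated ether about a third. The target therefore requires 3.5 ÷ 0.35 = 10 mmol of that ether, with further allowance for tritylation losses and a pilot.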